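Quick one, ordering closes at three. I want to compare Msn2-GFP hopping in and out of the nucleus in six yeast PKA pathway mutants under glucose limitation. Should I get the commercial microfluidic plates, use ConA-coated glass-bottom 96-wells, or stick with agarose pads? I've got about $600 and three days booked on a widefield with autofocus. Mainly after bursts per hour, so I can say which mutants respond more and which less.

Order the glass-bottom 96-wells (#1.5) and ConA. They fit your budget and let you image all six mutants beside wild type. Microfluidics holds glucose steadier but only makes sense if you already have the controller, and pads make glucose hard to control.

Coat with 1 mg/mL ConA, rinse, and seed log-phase cells sparsely in low-fluorescence medium. Wash three times into low glucose, since carryover blunts the response. Try 0.05, 0.1 and 0.2% the first morning, then run one replicate daily at the best concentration.

Image every minute for 90 minutes, counting bursts after the initial synchronous one. Score time spent nuclear too, or a constantly nuclear mutant will look unresponsive. Blue light itself triggers Msn2, so keep it dim and include a 2% glucose control.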